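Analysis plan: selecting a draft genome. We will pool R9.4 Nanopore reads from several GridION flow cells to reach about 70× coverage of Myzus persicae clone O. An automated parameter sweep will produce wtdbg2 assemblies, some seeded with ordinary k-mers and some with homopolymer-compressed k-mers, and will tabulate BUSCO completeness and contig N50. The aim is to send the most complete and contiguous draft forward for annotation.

Ranking alone could sacrifice genes and joins, because the two seed types can recover different BUSCO genes and break in different places despite similar totals. We will therefore compare gene identifiers from the best run of each type and align the two assemblies. If they are complementary, we will combine them in quickmerge, with the more complete one as the query. The merge and the best single assembly will receive identical polishing. We will annotate the merge if its advantage persists, duplication stays low and long reads support its new joins. Otherwise, we will annotate the best single assembly.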